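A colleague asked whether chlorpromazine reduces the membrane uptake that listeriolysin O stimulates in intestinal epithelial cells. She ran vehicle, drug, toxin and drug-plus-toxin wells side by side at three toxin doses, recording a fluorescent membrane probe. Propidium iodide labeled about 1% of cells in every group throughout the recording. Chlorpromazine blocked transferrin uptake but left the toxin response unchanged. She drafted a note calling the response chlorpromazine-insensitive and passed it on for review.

A hasty verdict would blame this negative result on hidden injury and send her back to dilute the toxin. That concern arises when a drug and a pore former, each tolerated alone, damage cells together, so that inhibition disappears as permeabilization rises. Her combined wells stained at the same low level as all the others during uptake. Added damage therefore does not explain the result, and the ordinary analysis can proceed at her existing doses.

First, she should divide each fluorescence trace, F(t), by its starting value, F(0). This removes differences in initial brightness between wells.

Second, she should calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. Vehicle is the reference for toxin alone, and chlorpromazine alone is the reference for the combination. This separates the toxin response from any change the drug makes to resting uptake.

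Third, she should compare the areas under those curves with and without chlorpromazine at each dose. Comparisons belong within an experiment, and showing their spread across independent repeats will let readers judge how small a reduction she could have detected.

Fourth, she should report the transferrin result and the staining counts beside the curves. The former shows that the drug worked, and the latter show that the cells stayed intact. With comparable areas, her description of the response as chlorpromazine-insensitive stands as written.

If she later wants to make the broader claim of clathrin independence, she should add unrelated perturbations, such as potassium depletion and clathrin knockdown, verifying each and keeping the same staining readout. Several such failures across doses would make that claim credible. It would apply to the membrane probe only, since entry of the toxin itself is a separate question.

Her current note needs no further toxin titration and can go forward.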